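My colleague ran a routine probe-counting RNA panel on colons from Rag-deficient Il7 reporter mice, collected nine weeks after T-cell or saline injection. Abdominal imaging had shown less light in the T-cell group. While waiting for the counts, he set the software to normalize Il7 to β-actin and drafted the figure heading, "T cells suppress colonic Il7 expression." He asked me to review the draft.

I told him to hold the heading, because normalized Il7 may rise. T cells shrink the overgrown, IL-7-producing epithelium, which cuts total light. That loss removes Il7 and β-actin together, largely canceling on his panel. By consuming IL-7, the cells also apparently ease receptor-dependent repression of Il7. He should count producers in sections, divide the fold change in light, ideally from excised colons, by the fold change in producers, and compare its direction with the panel. Findings vary among labs, so he needs this check and histology to exclude colitis.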